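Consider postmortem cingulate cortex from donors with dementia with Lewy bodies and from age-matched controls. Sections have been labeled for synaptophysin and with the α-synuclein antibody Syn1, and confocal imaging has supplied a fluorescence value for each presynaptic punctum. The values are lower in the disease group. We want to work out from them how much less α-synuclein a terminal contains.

Model background-subtracted intensity as I = k × a × P, where P is the protein present, a is the fraction with an available epitope, and k is detection efficiency. With identical processing, k cancels between groups, leaving the disease-to-control ratio:

R = (a_disease / a_control) × (P_disease / P_control).

One measurement cannot separate these two factors. Reading R as protein remaining assumes unchanged availability, yet aggregation may bury Syn1's target, residues 91–99, at the boundary of the fibril core.

A distant epitope shares P but has its own a. Therefore, stain neighboring sections with an antibody to residues 130–140, segment on synaptophysin alone, average per donor, and compute 100 × (1 − R) for each antibody. Shared decline supports lower P. Extra Syn1 decline suggests lower a, without proving it, and truncation can reduce the C-terminal signal too.

Finally, a punctum scores positive only when I exceeds a threshold. If many lie near it, slightly different dimming produces very different counts. It follows that you should report both intensity losses first, vary the thresholds, and avoid equating negative with empty.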